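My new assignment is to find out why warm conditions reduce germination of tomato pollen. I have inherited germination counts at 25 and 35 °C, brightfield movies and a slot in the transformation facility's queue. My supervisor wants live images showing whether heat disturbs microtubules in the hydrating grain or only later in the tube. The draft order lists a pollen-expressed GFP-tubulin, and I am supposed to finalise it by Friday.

A rushed experiment could show evenly glowing grains and blame heat for destroying microtubules that the reporter never displayed. In Arabidopsis grains, tubulin fusions are largely diffuse despite real arrays being present. That holds even for pollen isoforms under their own promoters in the corresponding mutants, and EB1 fusions do no better. The MAP4 microtubule-binding domain (MBD) labels both grains and tubes there, without upsetting germination, growth or fertility at moderate levels.

That makes MBD my leading candidate. Still, the evidence is narrow, labs disagree, and tomato may behave differently, so I have to validate it myself.

1. I will change the order to LAT52::mCherry-MBD in a binary vector, with the tag at the N-terminus. First I must trace the domain, since the standard one is mammalian but the pollen marker has been called Arabidopsis-derived.
2. I will have wild-type plants transformed and screen their pollen at 25 °C. I want moderate fluorescence and visible filaments at both stages, because good tubes do not guarantee good grains. Those lines will go to homozygosity.
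3. I will stain untransformed grains and tubes with anti-β-tubulin and drop any line that looks more bundled.
4. I will compare germination, tube growth rate and seed set with wild type. Growth can look fine despite disturbed microtubules, so the staining stays essential.
5. I will test whether oryzalin erases the filaments, starting from the Arabidopsis conditions of 1.5 μM for about 15 minutes.
6. I will begin acquisition on dry grains in a humid dish, add tomato germination medium containing 0.5% agarose, and follow them at each temperature. Haze before wetting will not count as damage.

MBD could itself alter microtubule stability, so I will confirm any heat effect in fixed wild-type pollen before reporting it.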